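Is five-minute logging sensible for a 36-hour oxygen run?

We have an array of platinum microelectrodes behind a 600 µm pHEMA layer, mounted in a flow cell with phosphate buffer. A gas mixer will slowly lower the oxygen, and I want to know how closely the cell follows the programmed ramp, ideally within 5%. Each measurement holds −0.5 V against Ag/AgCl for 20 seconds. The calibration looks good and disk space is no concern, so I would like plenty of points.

I would take one point an hour. Extra points come at a price, because repeatedly pulsing platinum under that much pHEMA can increase its response. Five minutes lets oxygen diffuse back, yet 432 pulses could leave you reading about 40% high. You would conclude that the cell was falling behind the ramp.

Treat pulses as a limited supply. At roughly 0.1% each, a 5% tolerance buys 50, or one every 45 minutes or so across 36 hours. You sacrifice little detail, since the gel takes around 40 minutes to mostly settle after a change.

The per-pulse figure has thin support and may differ for your array. Before using 45 minutes, hold oxygen and temperature constant for 36 hours in protein-free buffer, with at least three electrodes on that schedule and three on an hourly one. Average the closing 5 seconds of each pulse, fit magnitude against time, and compute 100 × slope × interval / starting magnitude. Substitute that for 0.1%.

If the electrodes climb too far or fan out, pulse less often. Subtracting one baseline will not fix unequal gains.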